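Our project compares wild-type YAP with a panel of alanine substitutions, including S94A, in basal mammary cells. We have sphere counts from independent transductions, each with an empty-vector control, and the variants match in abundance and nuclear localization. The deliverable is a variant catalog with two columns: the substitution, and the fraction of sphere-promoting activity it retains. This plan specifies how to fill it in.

We will compare the variants directly. S94A becomes misleading when its inactivity is attributed to TEAD, because it also weakens association with serum response factor. Such an attribution would require depleting TEAD in cells expressing wild-type YAP. Our catalog records only what each substitution does and assigns no partner, so the existing design is sufficient.

Within each transduction, we will calculate retained activity as (variant − vector) / (wild type − vector), using spheres per cell plated. We will report the mean and confidence interval across transductions, treating S94A like every other entry.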